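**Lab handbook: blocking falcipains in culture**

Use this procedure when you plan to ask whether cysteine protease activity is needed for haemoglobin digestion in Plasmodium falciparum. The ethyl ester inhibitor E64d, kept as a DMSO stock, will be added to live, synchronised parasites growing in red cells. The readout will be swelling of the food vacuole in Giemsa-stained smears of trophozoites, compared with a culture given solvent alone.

Use E64d directly from its stock. The reagent that needs an hour in 10 mM NaOH and 10% DMSO is Cy5-DCG-04 destined for ring-stage Triton extracts, where the untreated ester labels proteins other than active cysteine proteases. Here the compound goes onto living cells. Its ester form lets it cross membranes, and the cells themselves hydrolyse it to the active inhibitor.

1. Split one synchronised culture into two, so that parasite age and parasitaemia match.
2. Dilute the E64d stock into warm medium at the working concentration and add it to one culture. Do not pretreat it with base, because the free acid enters cells less readily.
3. Give the other culture the same amount of DMSO, so that solvent effects are not mistaken for inhibition.
4. Incubate both through the trophozoite stage, when haemoglobin digestion is most active.
5. Prepare and code the smears, so that the scorer cannot tell which is which.
6. Count swollen food vacuoles, which reflect undigested haemoglobin, and report their frequency with E64d against the solvent control.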